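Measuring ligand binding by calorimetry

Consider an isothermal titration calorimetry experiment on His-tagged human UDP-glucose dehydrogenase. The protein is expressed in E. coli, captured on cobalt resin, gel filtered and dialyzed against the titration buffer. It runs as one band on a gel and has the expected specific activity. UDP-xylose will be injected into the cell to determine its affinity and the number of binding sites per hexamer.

Most sites in this preparation already hold UDP-4-keto-xylose, a bacterial inhibitor that survives salt washes, dialysis and gel filtration. The titration would therefore largely measure displacement. The same ligand causes an assay lag and inflates apparent Km values.

Before elution, wash the column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. Elute and dialyze. Then boil a concentrated, imidazole-free aliquot for one minute, centrifuge it and scan the supernatant. Titrate only when nucleotide absorbance at 262 nm is essentially absent.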